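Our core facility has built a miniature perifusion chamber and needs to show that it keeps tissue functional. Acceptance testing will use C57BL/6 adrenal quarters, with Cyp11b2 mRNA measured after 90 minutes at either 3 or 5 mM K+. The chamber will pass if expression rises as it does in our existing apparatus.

Validation work commonly uses males to avoid estrous variation, but their adrenal fragments are unlikely to respond to this stimulus, so a sound chamber could fail. We will therefore use female donors, whose expected increase is about twofold. They will receive the customary overnight potassium-deficient diet, whose importance remains untested. Within each animal, we will divide normalized expression in the 5 mM gland by that in the 3 mM gland. Because evidence for this donor choice is modest, we will verify induction in the existing apparatus before judging the new one.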